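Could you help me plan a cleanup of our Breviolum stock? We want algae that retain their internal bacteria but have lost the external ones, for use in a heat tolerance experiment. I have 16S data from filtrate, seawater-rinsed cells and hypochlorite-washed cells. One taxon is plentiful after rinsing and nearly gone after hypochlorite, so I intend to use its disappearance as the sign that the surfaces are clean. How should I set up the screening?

Find out where that taxon lives before making it your marker. If it is internal, you would be selecting cultures that have lost a symbiont you meant to keep.

Hypochlorite can take an intracellular bacterium from around one read in three to fewer than one in twenty. It may harm DNA inside the alga, or the bacterium may multiply inside while most of its population sits outside. Ordinary surface attachment gives the same pattern, and replication cannot separate these cases. The warning comes from just one symbiont, with DNA damage only proposed, so check your own stock in this order.

1. Judge association by comparing rinsed cells with filtrate. Record the rinsed and bleached percentages, and list the taxon as closely associated with its location unresolved. Their ratio does not measure the internal share.
2. Build a phylogeny. If the taxon belongs among obligately intracellular bacteria, such as chlamydiae, internal replication is likely.
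3. Screen by 18S sequencing for other eukaryotes that might harbor it.
4. Put most of your effort into fluorescence in situ hybridization (FISH), using a specific probe alongside an antisense control. Examine confocal stacks in orthogonal views to tell wall-bound bacteria from internal ones. Add transmission electron microscopy if available.
5. Score plenty of cells, as carriers may be a minority. Obtain gene copies by digital PCR and the positive fraction by FISH flow cytometry. Bacteria per positive cell, attached ones included, equals taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive).
6. Cover the whole growth curve. Natural swings in read share can exceed threefold and could pass for successful cleaning.

If you see the taxon only on the walls throughout, it is a reasonable marker, though its loss does not prove that other surface bacteria are gone. If you see it inside, choose another marker and verify that your cleaned cultures retain this one.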